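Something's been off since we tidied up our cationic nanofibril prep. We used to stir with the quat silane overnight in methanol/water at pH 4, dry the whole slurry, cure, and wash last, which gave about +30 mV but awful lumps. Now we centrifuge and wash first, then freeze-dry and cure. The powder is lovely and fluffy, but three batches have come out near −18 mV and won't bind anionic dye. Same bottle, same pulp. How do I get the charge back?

Either react near pH 8 or go back to curing before you wash. At pH 4 the silane hydrolyses readily but condenses slowly, so after the overnight stir it is probably still dissolved or loosely adsorbed. Drying the whole slurry used to deposit it all on the fibrils, where heat fixed it. Now it leaves with the supernatant and washes, and −18 mV is about what you'd expect from nearly bare fibrils.

To keep your new workup, hydrolyse your usual dose at pH 8 for two hours, add the fibrils, recheck the pH, and stir for 24 hours at room temperature. The silane should then survive washing, probably because it has already condensed. Try a small batch, since this suits the common octadecyl trimethoxy quat but others may differ. It also forms some particles, probably self-condensed silane, so check the redispersed product by microscopy.

If those matter, stay at pH 4 and cure first. The lumps probably came from evaporative drying, so you should be able to keep the fluffy texture:

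- React with the original dose, and skip the centrifugation.
- Remove the methanol on a rotary evaporator at about 40 °C, adding water so the slurry never dries. Residual methanol can cause melting in the freeze-dryer.
- Dilute to roughly 0.5 to 1 wt%, freeze quickly in thin layers, and freeze-dry everything.
- Cure the loose solid under your old conditions, or at 110 °C for one to two hours.
- Wash with ethanol and then water until the conductivity is low and steady. Freeze-dry again if you need powder.

To confirm the cause, split one fibril suspension between these routes and your current one. Measure zeta potential at the same pH and salt concentration, such as pH 7 in 1 mM KCl, and repeat the dye test with untreated fibrils as a blank. Check that the charge survives an extra ethanol wash, because loose quat can also give a positive reading.

If the charge is still low, run a small batch exactly the old way. If that works, fixation probably needs the warm, moist drying stage, so concentrate the slurry to a wet paste at about 60 °C, redisperse it without discarding any liquid, then freeze-dry and cure. Failing that, use the old route and homogenize after washing. If the old route fails too, try fresh silane, since moisture may have spoiled the bottle.

Keep the three failed batches, as you can probably redisperse and treat them again.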